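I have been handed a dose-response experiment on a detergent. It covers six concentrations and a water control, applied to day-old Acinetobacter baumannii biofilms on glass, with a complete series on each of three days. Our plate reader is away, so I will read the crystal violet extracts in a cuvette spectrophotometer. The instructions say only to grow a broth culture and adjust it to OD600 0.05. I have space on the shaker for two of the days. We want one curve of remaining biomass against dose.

A curve pooled in a hurry would blame the detergent, or ordinary daily variation, for differences that began in my starters. The two shaken batches would probably give much thinner films than the one left standing, despite identical starting ODs. Expressing everything as a percentage of control would not rescue it, because on thin films several doses may sink into the blank. Cuvettes change none of this, since the difference is already on the glass.

So I will give up the shaker space and grow every starter static. On each occasion I will do the following.

1. I will pick a fresh colony into LB made with 1% tryptone, 0.5% yeast extract and 0.5% NaCl, and leave it undisturbed for about 24 hours at 37°C. Tube type, fill volume and age will stay the same, and I will record them along with the absence of shaking.
2. I will mix it only when ready to measure OD600, then dilute straight into the same fresh broth. For 40 mL at 0.05, I need 2 divided by the measured OD, in millilitres. A refresher culture on the shaker could lose the benefit, so I will skip that.
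3. I will set 18 mm coverslips vertically in 12-well plates, add 3 mL per well, and incubate for 24 hours at 37°C alongside sterile blanks.
4. After detergent exposure, I will dry the glass, apply 0.04% crystal violet for 20 minutes, wash, and extract in equal volumes of 33% acetic acid.
5. I will read at 600 nm, subtract the blank and divide by that day's corrected water control.

I cannot assume how much our strain will gain. Beforehand, I will grow three independent starters each way, at equal age and diluted to equal OD, and take the static-to-shaken ratio of corrected signals. Their scatter will also tell me whether neighbouring doses are likely to be distinguishable.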